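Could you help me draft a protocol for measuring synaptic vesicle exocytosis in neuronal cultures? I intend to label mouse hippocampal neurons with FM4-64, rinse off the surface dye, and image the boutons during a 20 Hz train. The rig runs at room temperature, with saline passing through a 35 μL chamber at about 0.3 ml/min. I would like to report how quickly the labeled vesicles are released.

First establish that released dye leaves quickly enough for fading to track fusion. Under conditions like yours, FM4-64 destains faster when the saline contains Captisol, a β-cyclodextrin that scavenges dye, so flow alone can give you too low a rate. The speed-up has been judged only qualitatively, and findings vary among laboratories, so build the following test into your protocol.

1. Prepare ordinary saline and saline with 1 mM Captisol. In scavenger runs, keep Captisol flowing during the wash and for the whole of destaining. Advasep-7 is a workable substitute, starting at 1 mM, but it isn't known to be equivalent and must pass the same test.

2. Load some coverslips with 15 μM FM4-64 and others with 100 μM FM2-10. The second dye comes off membranes much more readily, which makes it a useful reference. Image it through its own filter set.

3. Destain each dye with and without scavenger, at 20 Hz and room temperature. Interleave the four conditions so that culture batch and time of day don't favor any one.

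4. Subtract background and compare the fraction of dye lost per unit time. Raw intensity changes won't serve, because the dyes differ in brightness.

5. Look first at the two scavenger curves. Clearance is working if FM2-10 is no faster than FM4-64. Then see whether scavenger changed FM2-10, since the dyes could also match if Captisol sped up release itself.

Choose your protocol from the outcome. Should FM2-10 remain ahead with scavenger, improve clearance before calling FM4-64 decay exocytosis. Should both dyes speed up, measure release independently, for example with pHluorin. Should all four conditions match, leave the scavenger out. Should FM4-64 rise to meet an FM2-10 rate that hasn't moved, use Captisol in every destaining run.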